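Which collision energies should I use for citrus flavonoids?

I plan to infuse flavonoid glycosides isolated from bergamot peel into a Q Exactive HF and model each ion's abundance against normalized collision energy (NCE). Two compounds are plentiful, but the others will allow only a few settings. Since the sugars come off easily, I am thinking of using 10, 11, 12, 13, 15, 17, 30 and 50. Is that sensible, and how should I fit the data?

Six of your eight settings lie below 18, where lipid mediators on the HF often show nearly constant relative intensities. Whether flavonoids share that plateau is unsettled, but if they do, you would have only three distinct spectra for a four-parameter curve.

1. Sweep the plentiful compounds from NCE 10 to 60 in unit steps, with about 16 scans per step. This takes about two minutes each and exposes any plateau.

2. For each scarce compound, collect about 15 scans each at 10, 14, 18, 20 and 24. Extract ions within 5 ppm and divide each intensity by the summed intensity of its scan. Process the sweeps the same way.

3. Compare the settings. Differences beyond scatter among 10, 14 and 18 mean your low points are worth keeping. Agreement across all five means you must look higher for the edge. If change begins around 18-24, try one plateau point and dense coverage above it first, such as 10, 18, 20, 22, 24, 27, 32 and 40 for an edge at 18. Carry on toward 60 if a fragment is still growing.

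4. Fit each ion to a shifted, scaled log-normal:

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

   E is NCE, s sets height, δ is the shift, and μ and σ control position and width. You need at least five energies, with the entire plateau counting as one. Use bounded least squares with σ and E+δ positive, start from a grid of values, and select the lowest Akaike information criterion.

5. Plot residuals against NCE and inspect both ends. For comparison, full sweeps of lipid mediators on the HF generally leave residuals well under 0.1 in relative intensity. If your low end misses, try dropping the plateau points and see whether residuals above the edge shrink.

6. Wherever a compound has a plateau, quote the measured intensities there and reserve the curve for higher energies.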